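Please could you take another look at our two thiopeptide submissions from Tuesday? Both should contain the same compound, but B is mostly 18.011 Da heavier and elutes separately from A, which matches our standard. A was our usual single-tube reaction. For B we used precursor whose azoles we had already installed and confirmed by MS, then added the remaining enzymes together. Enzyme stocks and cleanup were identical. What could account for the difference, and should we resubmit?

The difference matches one water (18.0106 Da), so B is most likely the macrocycle with one Ser or Thr left undehydrated. I wouldn't resubmit the same material, since the separate peak points to a real product.

- The likeliest cause is that the pyridine synthase cyclized the precursor before dehydration finished. With the azoles already in place, ring closure can outrun a slow site. Adding the synthase later may help, but wait too long and a normally spared serine can react too, leaving you 18 Da below A.
- Alternatively, your pathway may need one dehydration to happen before a neighbouring azole is fully formed, though the site may well be slow rather than blocked.
- Less likely, given your MS check, a residual azoline opened during acidic cleanup. That would normally put the product about 20 Da above the fully oxidized compound, so it fits poorly.

To separate the first two, incubate the azole precursor with the complete dehydration system, without pyridine synthase, and sample at about one hour, four hours and overnight. Stalling one water short points to modification order. Reaching or passing the native number of dehydrations points to early ring closure. Add the synthase to each aliquot and look for A and one water either side, checking retention time against your standard.

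Submit those samples with a single-tube control, and request MS/MS on the remaining A and B to help locate the extra water, although fragmentation within the ring may be sparse. If you just need the compound, return to the single-tube reaction, with all enzymes present from the start.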